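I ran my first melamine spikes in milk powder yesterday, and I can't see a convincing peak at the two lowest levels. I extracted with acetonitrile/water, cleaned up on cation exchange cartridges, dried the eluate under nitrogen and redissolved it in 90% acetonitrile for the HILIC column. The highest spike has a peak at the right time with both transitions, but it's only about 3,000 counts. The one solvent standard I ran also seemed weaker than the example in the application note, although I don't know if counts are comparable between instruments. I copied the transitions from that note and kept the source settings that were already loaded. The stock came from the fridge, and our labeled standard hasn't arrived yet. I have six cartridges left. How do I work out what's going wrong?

My best bet is untuned MS settings, since your solvent standard also looked weak, although counts aren't comparable between instruments. Save the cartridges until that standard looks good.

Melamine can crystallize in the fridge, so first make a fresh 100 µg/mL stock in 50% acetonitrile, sonicating until dissolved. Tee about 1 µg/mL into your LC flow and optimize source voltages, gases, temperature and collision energies for 127 to 85 and 127 to 68. Then compare old and fresh stocks at 1, 10 and 100 ng/mL. Most triple quads should see 10 ng/mL easily. Check that your lowest spike would be detectable after all dilutions.

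If 127 stays weak, run a full scan through the column and look for 168. Some amines appear mostly as acetonitrile adducts, especially with unheated probes, though melamine may not. If 168 dominates, increase drying and lower the nebulizing gas and LC flow, or try 168 to 85.

Next, use two cartridges, one for spiked powder and one for blank. Split the blank eluate three ways, spiking one portion before drying, one after redissolving and leaving one unspiked. Match the nominal final concentrations to a solvent standard.

If the spike added last is weak, you have suppression, so dilute fivefold or increase retention. If drying loses signal, redissolve in the water portion before adding acetonitrile. If only the powder spike is low, acidify before loading and elute with fresh 5% ammonium hydroxide in methanol. Keep the flow-through and washes to locate losses.

If cartridges run out, centrifuged extract diluted in acetonitrile often works, with matrix-matched calibration until your labeled standard arrives.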